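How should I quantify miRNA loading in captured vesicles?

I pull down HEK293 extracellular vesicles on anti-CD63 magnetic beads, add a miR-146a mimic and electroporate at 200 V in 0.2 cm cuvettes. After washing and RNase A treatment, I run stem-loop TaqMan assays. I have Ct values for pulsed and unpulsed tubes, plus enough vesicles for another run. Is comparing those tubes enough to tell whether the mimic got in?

Most people would trust the cleanup and compare directly. However, mimic sticks to antibody-coated beads, and enough survives washing and RNase A to hide loading.

Repeat the run, first blocking the vesicle-coated beads with 25 µg/mL poly(A) carrier RNA in electroporation buffer for 5 minutes at room temperature. Leave it in and add mimic. Then compare 0, 200 and 600 V, because 3 kV/cm can load more than your customary 1 kV/cm.

These settings have narrow support, so confirm that blocking lowers your unpulsed signal and that enrichment rises with field.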